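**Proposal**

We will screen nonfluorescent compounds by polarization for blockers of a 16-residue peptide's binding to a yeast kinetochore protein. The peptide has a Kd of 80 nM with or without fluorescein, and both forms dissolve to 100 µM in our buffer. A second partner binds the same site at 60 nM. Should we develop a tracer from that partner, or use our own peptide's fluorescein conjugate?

**Review**

Compound fluorescence, the usual objection to such screens, is excluded by your choice of library. More interesting is that a dyed molecule will represent a natural one. Attachments can block contacts or create new ones, and some soluble peptides become insoluble when labelled. When that happens, or when the peptide binds too weakly to give much signal, a tighter competing partner should carry the dye.

Those difficulties require a conjugate that dissolves poorly or binds weakly. Yours is soluble far above working concentration and retains its full, tight affinity. The other partner offers almost no gain.

Label the peptide of interest, as usual. With 20 nM tracer, about 90 nM protein will bind half of it. Use the unlabelled peptide, titrated to about 2 µM, as the ordinary positive control, and proceed with the screen.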